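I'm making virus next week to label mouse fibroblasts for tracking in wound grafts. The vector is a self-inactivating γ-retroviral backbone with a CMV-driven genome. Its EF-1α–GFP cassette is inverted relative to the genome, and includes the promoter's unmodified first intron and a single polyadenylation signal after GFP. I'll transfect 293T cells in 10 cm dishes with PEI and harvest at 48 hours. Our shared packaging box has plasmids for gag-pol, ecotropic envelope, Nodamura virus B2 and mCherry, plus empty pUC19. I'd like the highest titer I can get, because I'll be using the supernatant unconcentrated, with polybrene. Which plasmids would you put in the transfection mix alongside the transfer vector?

You need gag-pol to build particles, and the ecotropic envelope suits mouse fibroblasts. Its fragility during concentration is irrelevant because you're using straight supernatant. For an ordinary vector, those two plasmids would complete the mix.

If that mix gave you bright producer cells but a poor titer, the likeliest culprit would be the inverted cassette. CMV drives the genome in one direction while EF-1α drives a complementary transcript in the other. The two can form double-stranded RNA, exposing the genome you want packaged to Dicer and other cellular defenses. Both promoters are very strong in 293T cells, and transfection supplies many templates, so I think this is likely here. Splicing shortens the overlap, but the whole GFP sequence remains complementary.

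The other features worry me less. The intron is backwards in the genomic RNA, so its normal splice sites won't be recognized and it should reach the fibroblasts intact. The polyadenylation signal is also reversed. A bidirectional one, such as the SV40 element, could truncate some genomes, but nothing you've said establishes that, and it wouldn't change which helpers to use. The self-inactivating deletion doesn't silence the CMV promoter making your genome.

That makes B2 the useful extra in the box. It binds double-stranded RNA and suppresses RNA interference, so it should preserve more usable genome and may also limit translational shutdown. It could fall short if the protected RNA stays trapped in duplexes, but the cost is only a small share of your DNA. Its gene lacks a packaging signal, so stable transfer into your grafts is unlikely. Meanwhile, mCherry adds little when GFP already reports transfection, and pUC19 is just filler.

I would use gag-pol, ecotropic envelope and Nodamura B2, at roughly 6, 2 and 3 μg per dish alongside 9 μg of transfer vector. I'm fairly confident B2 will help, though much less sure by how much. Before labeling the graft cells, titer a little supernatant on your mouse fibroblasts, since ecotropic virus won't transduce 293T cells.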